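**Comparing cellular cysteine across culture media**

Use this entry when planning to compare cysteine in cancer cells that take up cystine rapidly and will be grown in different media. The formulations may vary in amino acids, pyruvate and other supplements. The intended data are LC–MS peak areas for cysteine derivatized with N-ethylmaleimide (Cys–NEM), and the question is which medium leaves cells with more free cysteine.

1. Match pyruvate wherever possible. In bile duct cancer cells with high cystine uptake, it binds cysteine as the adduct 2MTDC, which NEM extraction depletes. Treat this as a risk in similar cells.
2. Extract in 80% methanol with 0.5 mM NEM and 2 mM ammonium formate, pH 7. Call the result chemically available cysteine, because the trap also collects cysteine released during handling and may conceal a drop in the free pool.
3. If pyruvate must differ, extract parallel wells in 500 µL of plain 80% methanol for 2MTDC and triose phosphates. This preserves more adduct but cannot quantify cysteine.
4. Measure the irreversible triose phosphate conjugates 1DC and 3GC in either extract, and check spent medium. They depend on glucose metabolism and are exported, so they provide supporting evidence only.
5. Before making claims about free cysteine, estimate NEM-labile 2MTDC as a share of Cys–NEM. Calibrate with a known amount of cysteine, pre-reacted with excess pyruvate and run through both solvents.
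6. Keep the usual assay if that share is small. If it is substantial and varies between media, report 2MTDC separately.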